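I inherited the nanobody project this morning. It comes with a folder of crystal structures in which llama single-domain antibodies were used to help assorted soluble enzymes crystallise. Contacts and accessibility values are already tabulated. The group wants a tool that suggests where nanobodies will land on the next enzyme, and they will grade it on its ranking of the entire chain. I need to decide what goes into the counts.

I should leave the enzyme cores in the reference counts. My instinct was to drop whatever a nanobody cannot reach, but those positions are graded too. Dropping them would erase the strong compositional contrast between inside and outside, and I cannot count on adding accessibility afterwards to recover it all.

So I will take the log of each amino acid's contact frequency over its frequency among all non-contacts, then form distance-weighted sums out to about 22 Å. Exposure comes last. I will switch to a filtered table only if it wins on identical held-out families.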